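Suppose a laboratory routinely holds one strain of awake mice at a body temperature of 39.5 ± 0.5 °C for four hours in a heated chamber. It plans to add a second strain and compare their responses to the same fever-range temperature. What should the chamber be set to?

The dial fixes air temperature, and the resulting body temperature depends on the mouse. Young adult C57BL/6J males need 38.5 °C air, while C58/J males need only 33.5 °C and can pass 40 °C at the higher setting, despite resting cooler. It follows that neither an inherited setting nor a resting reading establishes a safe exposure.

Therefore, agree a veterinary removal limit and monitor two or three newcomers beside the usual strain, about 5 °C below your established setting. Raise it only if they plateau below target. If they run hotter, try a separate, lower setting, and adopt it once it holds them in range for four hours.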